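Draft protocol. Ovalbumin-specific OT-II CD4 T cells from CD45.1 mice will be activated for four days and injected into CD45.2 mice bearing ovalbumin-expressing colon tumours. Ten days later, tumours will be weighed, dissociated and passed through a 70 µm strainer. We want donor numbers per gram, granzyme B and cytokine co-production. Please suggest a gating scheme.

Comments. You are choosing a definition that will be applied far from the conditions where it became customary. Definitions moved in this way tend to reject whole classes of real cases. In drug-pocket mapping, a score cutoff taken from soluble proteins discards many true regulatory pockets in membrane receptors.

The customary definition here is CD4 positivity. In melanoma lung metastases, many activated donors lack CD4 within a week, and these are better killers that co-produce fewer cytokines. That is only a suspicion for OT-II cells, but if it holds, a CD4 gate will understate numbers and cytotoxicity while inflating polyfunctionality. Define donors by origin, which also lets you check.

1. Harvest without CD4 enrichment.
2. Gate live singlets, then CD45.1, using untransferred tumour-bearing mice to place the boundary.
3. Measure the CD4-negative fraction in unstimulated samples, since restimulation can lower CD4.
4. Verify that any negatives carry TCRβ and lack other lineage markers.
5. Report each readout for all donors and for both subsets.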